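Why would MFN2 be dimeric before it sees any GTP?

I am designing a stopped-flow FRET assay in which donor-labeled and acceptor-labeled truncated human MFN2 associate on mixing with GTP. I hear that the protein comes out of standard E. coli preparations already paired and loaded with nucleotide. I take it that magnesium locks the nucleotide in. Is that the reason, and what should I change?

Purify without magnesium until gel filtration, using 1 M NaCl for lysis and Ni-NTA and 800 mM for overnight dialysis. Otherwise, nucleotide-loaded dimers will obscure association.

GDP does leave slowly, and dimers remain after hydrolysis. Your magnesium explanation is plausible, but the recipe's success doesn't establish it, since the extra salt could also be destabilizing dimers.

Truncated human MFN1 can skip this, and with other relatives you would try it after detecting nucleotide. For your MFN2, confirm empty sites by HPLC and monomers by light scattering, then label that batch.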